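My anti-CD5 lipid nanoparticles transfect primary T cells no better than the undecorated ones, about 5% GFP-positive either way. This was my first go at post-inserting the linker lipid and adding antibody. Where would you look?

I'd first suspect that little antibody attached.

1. Check coupling. Remove free antibody by size exclusion, since it competes for CD5, then measure particle-associated protein. If you used maleimide, hydrolysis during warm insertion or reoxidised antibody thiols are likely culprits. Use fresh lipid and freshly thiolated, desalted antibody at pH 6.5 to 7.

2. Check insertion. If fresh reagents don't help, include about 0.5 mol% linker lipid during formulation. If coupling stays low, test a longer linker, such as PEG 3400 over a PEG 2000 background. Dense PEG as long as the linker can bury its reactive end, though your coating may be too sparse for this to matter.

3. Check binding. Compare dye-labelled particles on cells at 4 °C, with and without excess free anti-CD5. If attached antibody doesn't bind, confirm species reactivity and modify it less heavily.

4. If binding is good, try cells activated with CD3/CD28 for 24 to 48 hours, titrate the dose, and confirm that the mRNA remains encapsulated.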